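Normal antagonist binding might persuade a hasty reader that an A2A adenosine receptor tolerates a bulky tag on its inner tail. Yet it needs far more agonist to signal, probably because the tag obstructs its G protein partner. A tagged protein can pass any test that doesn't require the obstructed contact.

**Study problem**

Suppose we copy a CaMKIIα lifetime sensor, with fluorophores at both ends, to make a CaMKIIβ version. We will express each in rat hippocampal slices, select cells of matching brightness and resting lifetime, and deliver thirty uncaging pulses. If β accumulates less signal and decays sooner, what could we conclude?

**Match the parts**

| | Receptor | Kinase |
|---|---|---|
| Attachment | Tail tag | Two fluorophores |
| Reassuring test | Antagonist binding | Resting fluorescence |
| Contact at risk | G protein | Adjacent subunits |

**Predict**

CaMKII sustains activity through phosphorylation between neighbours, so poor assembly should give exactly this weaker, briefer response. You could mistake it for an isoform property.

**Answer**

You could conclude only that the sensors differ. This design preserves α holoenzymes, but its β version yields many smaller species in cell lysate. The effect in neurons is inferred.

Verify assembly before interpreting amplitude or decay. Run HEK293 lysates on a Superose 6 size-exclusion column with fluorescence detection, comparing each sensor with its singly tagged isoform. Later peaks suggest incomplete assembly, once a denaturing gel excludes cleavage. If they appear, change linkers or tag positions, then repeat sizing and imaging to see whether the difference survives.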